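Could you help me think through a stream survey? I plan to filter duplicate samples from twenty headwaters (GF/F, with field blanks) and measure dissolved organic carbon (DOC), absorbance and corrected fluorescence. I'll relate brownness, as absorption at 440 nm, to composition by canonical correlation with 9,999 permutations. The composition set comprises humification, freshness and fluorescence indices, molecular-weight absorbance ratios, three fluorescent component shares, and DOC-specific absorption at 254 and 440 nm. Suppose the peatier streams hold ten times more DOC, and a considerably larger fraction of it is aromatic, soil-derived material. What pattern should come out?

Absorption at 440 nm is the amount of carbon multiplied by how strongly each unit absorbs, and dividing by DOC recovers that second, compositional factor. Could the division manufacture a link with brownness? If the streams differed only in concentration, specific absorption would stay flat however brown they became. Shared measurement error can couple the variables, but errors of a few percent are tiny beside a tenfold DOC range and a large real shift in aromaticity.

You should therefore see a strong association along one axis. Browner streams should have higher specific absorption at 254 and 440 nm, a higher humification index and a larger share of terrestrial humic-like fluorescence. They should have lower freshness and fluorescence indices, smaller protein-like or microbial shares, and lower absorbance ratios such as E2:E3, indicating larger molecules.

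With twenty streams and about ten composition measures, chance alone gives a canonical correlation of roughly 0.7, which your permutation test allows for. A gradient this pronounced should exceed that, showing that browner water carries more aromatic, soil-derived carbon.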